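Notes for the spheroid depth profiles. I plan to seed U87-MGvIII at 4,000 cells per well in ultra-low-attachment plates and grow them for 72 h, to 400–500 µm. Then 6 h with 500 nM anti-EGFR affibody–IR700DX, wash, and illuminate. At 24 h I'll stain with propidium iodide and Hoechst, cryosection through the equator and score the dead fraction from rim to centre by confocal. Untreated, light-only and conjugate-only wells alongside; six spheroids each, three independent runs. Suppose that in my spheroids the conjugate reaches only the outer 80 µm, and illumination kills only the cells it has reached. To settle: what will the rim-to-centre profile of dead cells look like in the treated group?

I'll start with where a dead cell could come from. With a radius of 200–250 µm and conjugate in the outer 80 µm, treatment spares an interior roughly 120–170 µm in radius. Propidium iodide reports any cause of membrane failure, however, so I need to consider whether that interior is already dying from lack of oxygen and nutrients.

Substantial necrosis typically appears once spheroids exceed roughly 500–600 µm, depending on the line and medium. Mine are only three days old at treatment and at or below that range. The centre may be hypoxic, and another 30 hours could produce a small dead focus, but hypoxic cells often remain intact. To turn the profile into a pronounced U, a large fraction of central cells would have to die, which seems less likely in spheroids this young. The untreated sections will show any such background, although their continued growth could make it greater than in treated spheroids.

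Next I follow the killed cells to the slide. IR700 damage ruptures membranes, so their nuclei should stain readily, but over 24 hours and subsequent handling some will slough off. That could thin the dead band and shift the apparent edge inward. Erasing it would require losing nearly the whole shell, several cells deep, so partial loss is more likely with gentle transfers. Staining before freezing is the right order, since freezing damage then won't be the main source of labelling.

I expect a high dead fraction at the rim, falling at around 80 µm to a low, near-control level through the interior. The transition will be somewhat blurred, and the band may look thinner if cells shed. Any small rise at the very centre should be read as background necrosis. I would keep the plan and plot treated and control profiles together, recording final diameters.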